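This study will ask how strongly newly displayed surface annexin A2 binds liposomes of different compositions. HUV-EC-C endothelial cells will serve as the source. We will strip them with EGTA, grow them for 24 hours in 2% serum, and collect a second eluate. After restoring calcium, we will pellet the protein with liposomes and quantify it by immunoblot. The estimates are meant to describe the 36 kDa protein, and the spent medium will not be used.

Ordinary recovery medium would give us a mixture of 36 kDa protein and fragments near 33 kDa. Two protease activities contribute to that shorter band, and on recovering cells either chymostatin or a plasmin inhibitor merely weakens it. The recovery medium will therefore contain both 30 µM chymostatin and 0.66 µM α2-antiplasmin for the full 24 hours, which holds almost all the surface protein at 36 kDa.

Stripping and elution will each take 20 minutes at 4°C in calcium- and magnesium-free Hank's solution with 10 mM EGTA. Every eluate will be probed with a C-terminal antibody beside lysate prepared immediately after elution. We will assess band position and sharpness along with intensity. Since a cut very close to the N-terminus could escape this blot, we will describe the material by its apparent size.

The paired inhibitors increase release and one fragment in the medium, but our estimates concern only eluted protein. We will admit an eluate to the binding analysis when its annexin A2 runs with the lysate band and is essentially free of shorter forms.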